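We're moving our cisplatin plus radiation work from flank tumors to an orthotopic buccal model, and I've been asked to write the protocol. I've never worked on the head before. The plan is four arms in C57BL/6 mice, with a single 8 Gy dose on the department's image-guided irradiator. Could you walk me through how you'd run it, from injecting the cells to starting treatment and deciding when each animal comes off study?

I'd pilot five to ten mice first to learn take rate, growth and weight loss, ideally including some given the full combination. MOC2 is aggressive and metastasizes to nodes, while MOC1 is slower and more immunogenic.

- Under isoflurane, inject 30 µL submucosally into the cheek with a 30G needle, looking for a bleb. Start around 100,000 MOC2 or one million MOC1 cells. Injecting through the skin is easier if mucosal origin isn't essential.
- Enroll using the irradiator's CT. Calipers include cheek muscle, so a 100 mm³ reading can be almost no tumor. Tumor resembles muscle on CT, so measure it by automated subtraction of the mirrored healthy side. Rescan pilot mice and choose a starting volume well above rescan error.
- Randomize within blocks of CT volume to vehicle, cisplatin, radiation or both. Allow 10 to 12 per arm, plus spares. Follow by CT where possible, checking diameters three times weekly. If scanning isn't practical, randomize on a fixed day and compare later absolute volumes (length × width²/2), not fold-change.
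- Give cisplatin at about 5 mg/kg intraperitoneally an hour before irradiation, with subcutaneous saline to protect the kidneys.
- Plan the 8 Gy on CT with your physicist, sparing the brain, eyes and as much tongue as possible. Anesthetize unirradiated arms too.

Flank size limits won't transfer, because cheek tumors impair eating early. Agree on endpoints with your veterinarian, typically a 10 to 12 mm diameter, 20% weight loss, ulceration, inability to eat or drink, labored breathing or poor condition. Weigh daily for two weeks after treatment, covering cisplatin toxicity and mucositis, and record each removal reason.

Offer gel diet to every arm before treatment so the mice already accept it.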